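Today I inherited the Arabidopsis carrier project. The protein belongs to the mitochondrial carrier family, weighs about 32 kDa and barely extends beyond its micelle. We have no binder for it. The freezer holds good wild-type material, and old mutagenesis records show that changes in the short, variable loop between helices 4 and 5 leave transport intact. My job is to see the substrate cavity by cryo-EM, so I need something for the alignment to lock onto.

That dispensable loop could carry the nanobody epitope from uncoupling protein 1. If the lengths match, I'll graft the whole corresponding segment, in register and without linkers, along with its supporting residues. Then I'll adapt the nanobody's framework to bind the anti-nanobody Fab, NabFab, and add the elbow-stiffening nanobody. A BRIL fusion would weigh about as much, but its junctions could bend and blur the cavity. Transfer to a plant carrier is untested, so I'll verify transport and judge pilot maps by the carrier's helices, however sharp the Fab looks.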